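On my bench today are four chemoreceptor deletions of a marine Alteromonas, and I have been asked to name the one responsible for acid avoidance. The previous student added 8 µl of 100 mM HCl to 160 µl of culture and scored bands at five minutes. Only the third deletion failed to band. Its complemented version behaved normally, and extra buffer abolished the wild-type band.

That dose comes to nearly 5 mM throughout, possibly enough to acidify the entire culture. My third mutant might therefore escape a local gradient as well as wild type. Rescue and extra buffer cannot tell me, since neither separates gradient from background.

I will hold bulk pH steady and let a microneedle leak 50 mM HCl, about 0.4 picoliters per minute, into 270 µl. I will film the first 30 seconds and count nearby swimmers against a five-second baseline. Before naming anything, I will test combined deletions too, in case two receptors share the job.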